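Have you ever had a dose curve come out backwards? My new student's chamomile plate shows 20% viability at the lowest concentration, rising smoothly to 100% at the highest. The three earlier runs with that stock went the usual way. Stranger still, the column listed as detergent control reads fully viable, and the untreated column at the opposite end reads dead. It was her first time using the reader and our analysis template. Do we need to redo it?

Probably not. With both the curve and the controls reversed, the plate was almost certainly read rotated 180 degrees, or loaded or pasted in the opposite order to the template.

Compare the raw export with her plate map and any lid markings, and ask which end she put the detergent in. If the plate survives, check which wells actually look dead. Rotation reverses rows as well as columns, so A1 becomes H12, whereas mirrored loading reverses only columns. Any blanks placed off centre will help distinguish them.

Once confirmed, remap a copy of the raw data, recalculate the blanks and normalisation, and record the correction. Keep the run if it agrees with the earlier three, and repeat only if the layout remains uncertain. Next time, have her mark corner A1.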